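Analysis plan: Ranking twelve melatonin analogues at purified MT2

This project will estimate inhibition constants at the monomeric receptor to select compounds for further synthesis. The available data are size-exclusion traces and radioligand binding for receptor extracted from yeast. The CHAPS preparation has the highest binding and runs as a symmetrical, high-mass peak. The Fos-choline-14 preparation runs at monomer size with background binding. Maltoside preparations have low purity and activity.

Rank the compounds only on monomers newly extracted in 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v) and chromatographed with each at 0.1%. The existing CHAPS peak probably contains oligomers, so its strong signal would describe the wrong species.

Fos-choline-14 will never fall below CHAPS by weight during purification. It provides the micelles, allowing CHAPS to maintain binding at about a fifth of its own critical micelle concentration. We will not enrich the buffer in CHAPS to gain counts, because that favors oligomers. Buffers will include 1 µM ligand and cholesteryl hemisuccinate at 10% of detergent weight.

These conditions rest on MT1 only. A batch will therefore qualify only if electron microscopy supports monomer size and that same fraction shows saturable binding. Failure will prompt a CHAPS titration at fixed Fos-choline-14, with the lowest effective level selected.

After removing the purification ligand, we will fit competition curves and calculate Ki = IC50/(1 + [radioligand]/Kd). Mammalian membranes will serve as the reference, since yeast membranes often understate affinity.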